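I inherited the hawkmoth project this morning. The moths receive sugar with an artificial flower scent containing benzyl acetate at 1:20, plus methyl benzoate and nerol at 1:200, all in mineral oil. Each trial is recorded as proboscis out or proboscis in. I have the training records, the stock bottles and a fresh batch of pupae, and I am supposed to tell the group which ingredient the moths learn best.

My first thought is to reuse the training strengths. But a moth can only score one or zero, and a half-remembered ingredient may earn a one if it smells strong enough. I could get a three-way tie from very different memories.

What I need most, then, is a shared level ten times weaker than 1:200. I'll make every ingredient at 1:2000, 1:200 and 1:20, expecting the answer at 1:2000.

Support for that factor is narrow, and comes from honeybees and hexane. Oil releases odours differently, so I'll pilot first, diluting further if nothing separates and backing off if nothing responds. Spare moths must also learn and discriminate each ingredient at the lowest level, or silence might just mean they can't smell it.

I'll train 30 or more and run unrewarded tests from weak to strong, randomised within levels, with briefly rewarded blend trials between them. Later tests will carry extra training, which I must flag. I'll report proportions and exclusions alongside Cochran's Q and McNemar tests against the blend at 0.0056.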